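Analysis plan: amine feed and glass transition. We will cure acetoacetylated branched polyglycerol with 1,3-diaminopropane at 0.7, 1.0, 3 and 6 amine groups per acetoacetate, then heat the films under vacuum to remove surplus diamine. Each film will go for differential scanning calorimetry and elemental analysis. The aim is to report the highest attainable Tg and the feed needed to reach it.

Fitting a plateau would hide a likely maximum and wrongly endorse high feeds. Excess diaminopropane attaches at one end and can apparently cyclize onto its own enamine. The resulting six-membered aminal links no chains and survives stripping, so Tg should peak near stoichiometry and then fall. We will therefore add feeds of 1.2, 1.5, 2 and 2.5, allow a peaked fit, and run a long ether diamine, which should level off. Stoichiometric nitrogen will not count as evidence of crosslinking. Because the mechanism is unproven, we will check connectivity by swelling.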